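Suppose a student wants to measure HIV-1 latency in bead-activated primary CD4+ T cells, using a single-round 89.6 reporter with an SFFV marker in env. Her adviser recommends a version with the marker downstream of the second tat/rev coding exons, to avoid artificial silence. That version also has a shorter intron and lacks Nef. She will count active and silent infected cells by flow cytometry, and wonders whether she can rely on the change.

**Does the recommended design work?**

Yes. A cassette between the tat/rev exons can deplete Tat and Rev, and this downstream version lifts combined tat/rev RNA above the parent's level. She can expect the active share of infected cells to rise from roughly a tenth to more than two thirds. It doesn't restore everything, as rev RNA and Vpr remain lower than in the parent.

**Can she compare the versions using equal volumes of stock?**

No. Equal volumes may infect different numbers of cells, and a larger inoculum can itself reduce latency. She should titrate both, graph the active fraction against total infection, and read the curves at a shared infection level.

**How should she decide whether to switch?**

Because laboratories have obtained differing results, she should transfect her present reporter next to its unmodified parent. She then measures spliced tat and rev, singly and together, by RT-qPCR normalized to gag. If the levels are comparable, she keeps her reporter. If they are much lower, she switches to the downstream version and measures its RNA in the same way.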